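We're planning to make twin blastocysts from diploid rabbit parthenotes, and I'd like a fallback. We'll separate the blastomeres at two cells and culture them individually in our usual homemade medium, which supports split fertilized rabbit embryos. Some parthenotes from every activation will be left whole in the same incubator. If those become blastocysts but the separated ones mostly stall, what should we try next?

Poor oocytes would be the first suspect for many people, but healthy whole parthenotes from the same batches would argue against that.

Look instead at how the medium earned your trust. It has passed two separate tests, and you are asking it to pass both at once. An environment can be good enough for either of two manipulations without being good enough for them jointly. Your whole parthenotes lack the splitting, and your fertilized twins lack the artificial activation. Their health could persuade you to keep the medium and blame your hands, or the rabbit blastomeres' potential.

There is a precedent in mice, although it is unexplained and comes from one laboratory. Split parthenotes can largely fail in KSOM(aa) that supports both intact parthenotes and split fertilized embryos. For mice, the advice is to start with a commercial single-step human IVF medium such as SAGE 1-Step. I can only suspect something similar in rabbits, and can't promise that the same products would help.

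I would therefore compare media next. Distribute split parthenotes from shared activations among your present medium, another established rabbit medium and SAGE 1-Step, at about 25 pairs each. Keep the handling constant and include whole parthenotes throughout. If the medium is limiting and an alternative suits them, more pairs should give two blastocysts in it. Set the study's size only after measuring that fraction in the split parthenotes themselves.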